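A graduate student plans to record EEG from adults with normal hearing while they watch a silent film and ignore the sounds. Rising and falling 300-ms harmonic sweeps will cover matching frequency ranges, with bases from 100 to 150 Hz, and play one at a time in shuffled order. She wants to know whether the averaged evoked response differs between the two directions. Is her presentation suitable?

She should present the sweeps singly, as planned.

**1. When does using one sweep per trial produce misleading scores?**

It does so when listeners must label the direction. Children and adults answer shallow sweeps partly according to overall pitch height, even with a randomised base, and people with cochlear implants often say "up" for steep falls. Asking which of two sweeps differs from a reference, with all three spanning the same frequencies, largely clears both biases. Where labels are indispensable, experimenters should match the ranges and take thresholds at d′ = 0.77, at which the two tasks give much the same result.

**2. Which detail settles the matter here?**

Her participants are watching a film and making no judgements. Those biases concern the answers people choose, and she collects none. Frequency can affect an evoked response, but her rises and falls already cover matching ranges.

**3. How should she proceed?**

Three-sound trials would lengthen the recording with no response bias to remove. She should keep the shuffled sequence, reject artefacts as usual, average the epochs by direction and compare the waveforms within participants.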